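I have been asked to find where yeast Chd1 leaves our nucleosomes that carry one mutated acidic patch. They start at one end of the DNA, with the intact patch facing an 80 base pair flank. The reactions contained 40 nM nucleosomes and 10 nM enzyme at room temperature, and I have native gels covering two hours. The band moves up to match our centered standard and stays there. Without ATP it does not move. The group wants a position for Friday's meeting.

The usual approach is to take the plateau as the product, and its flaw is that a long-lived intermediate can also look like a plateau. That happens with ISWI remodelers such as ACF, which move the octamer toward its intact patch. If that patch faces the flank, the octamer passes through the center, and with less enzyme than nucleosome the onward trip can take overnight to days. Such a reaction needs sampling to about 90 hours and an excess-enzyme reaction alongside.

My substrate and enzyme ratio fit that description, but my enzyme is Chd1. It centers these asymmetric nucleosomes, so I have no reason to expect a later trip to the far end. The ordinary reading holds, and the two-hour course will do.

I will quantify centered, end-positioned and free DNA bands as fractions of each lane, confirm that the last points and the replicates agree, and show the no-ATP lane beside them. On Friday I will report that Chd1 centers these nucleosomes, at the resolution of a native gel.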